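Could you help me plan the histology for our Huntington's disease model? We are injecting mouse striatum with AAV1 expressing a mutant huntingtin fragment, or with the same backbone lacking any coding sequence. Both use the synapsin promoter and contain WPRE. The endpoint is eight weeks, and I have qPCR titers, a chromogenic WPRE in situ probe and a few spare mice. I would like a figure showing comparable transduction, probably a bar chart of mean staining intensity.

Build the figure around striatal coverage. Your empty backbone will probably stain as faint specks while the huntingtin transcript fills cells, even if some neurons die. Untranslated RNA seems to be handled differently, so an intensity chart could make a properly dosed control look underdosed.

1. Retiter both stocks by droplet digital PCR, as qPCR can disagree with it about twofold.
2. Write into the protocol that paler controls are expected, and that intensity will not drive exclusions, normalization or dose changes across groups.
3. Choose a threshold on pilot and uninjected sections that retains single specks.
4. Trace the zone containing labeled cells through the striatum. Plot its area within the striatum divided by total striatal area, rather than stained pixels.
5. Collect the spare mice early after injection, ahead of degeneration, and quantify striatal vector DNA. This supplies your quantitative comparison of delivery.

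This forecast rests on a single construct pair, and steps 3 to 5 are reasoned rather than validated. Add magnified insets with a nuclear counterstain to show how your own vectors behave.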